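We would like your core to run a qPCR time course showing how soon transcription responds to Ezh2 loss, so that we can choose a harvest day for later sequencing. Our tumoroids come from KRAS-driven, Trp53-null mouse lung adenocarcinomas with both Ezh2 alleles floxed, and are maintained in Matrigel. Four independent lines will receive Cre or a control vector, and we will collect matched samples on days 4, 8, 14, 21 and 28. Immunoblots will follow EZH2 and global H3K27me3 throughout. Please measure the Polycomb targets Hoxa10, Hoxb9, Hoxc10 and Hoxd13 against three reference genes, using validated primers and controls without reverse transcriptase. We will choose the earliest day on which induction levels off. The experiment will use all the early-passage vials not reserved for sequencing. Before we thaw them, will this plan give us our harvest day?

Your rule for choosing a day needs a curve that rises and then flattens, at about the same time as the genes you will eventually sequence. The sampling looks adequate for that. H3K27me3 is lost largely by dilution as cells divide, so four weeks should cover its decline in growing tumoroids. Your immunoblots will reveal poor deletion or overgrowth by undeleted cells, matched controls cover drift in culture, and three reference genes make a normalization artefact unlikely.

But will these four targets rise? Removing a repressive mark only permits transcription, and the cell must still supply the activators. All four are posterior Hox genes, normally associated with body regions well behind the lung. Such genes can remain silent through PRC1, DNA methylation or residual methylation by EZH1, even when global H3K27me3 has fallen sharply. Some lung tumours do express them, but nothing you have described shows that they respond in your lines in Matrigel. Because they share so much regulation, they could easily all fail together, and validated primers offer no protection against that.

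You could then have convincing loss of EZH2 and its mark, alongside four traces near the detection limit, while other genes had responded weeks earlier. Alternatively, the Hox genes might creep upward late and steer you to day 28, when secondary effects have accumulated. The blots would tell you when the mark went, but could not date the transcriptional response, and you would have no spare vials for another attempt.

I cannot say that the panel will fail, but the risk is too substantial for me to promise you a harvest day from it. Keep the cultures and schedule, and change the readout before you thaw. We should reserve RNA from every sample and run inexpensive, shallow 3′ sequencing across the time course in two lines. We can then choose genes that actually respond, follow them by qPCR in all four lines, and take the earliest day on which that set levels off.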